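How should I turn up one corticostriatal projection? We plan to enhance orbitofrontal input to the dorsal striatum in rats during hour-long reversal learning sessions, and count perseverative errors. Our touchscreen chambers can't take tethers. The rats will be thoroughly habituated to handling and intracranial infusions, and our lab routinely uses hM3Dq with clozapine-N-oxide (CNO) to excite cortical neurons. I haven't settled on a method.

Best answer: Infusion stress is the usual objection to a drug approach, but your habituation addresses it.

The tempting move is to take your familiar activator to a new address in the neuron. However, a receptor only starts a cascade, and the outcome depends on the proteins nearby. CNO in the striatum would act on orbitofrontal terminals, about which your cortical experience says little. Should release decline, you would read the pathway's role in reversal backwards.

This can happen with terminal hM3Dq. In rat slices, ventromedial prefrontal transmission to the basolateral amygdala can lose about a third of its strength. That is unexplained, and reports from other labs are mixed, so your projection could go either way.

Before choosing, co-express channelrhodopsin and hM3Dq for six weeks. In striatal slices without orbitofrontal cell bodies, compare light-evoked currents before and during 10 μM CNO, alongside channelrhodopsin-only controls. Use striatal infusions only if transmission rises. If it doesn't, validate activation of retrogradely targeted cell bodies, which needs no tether but may recruit collaterals.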